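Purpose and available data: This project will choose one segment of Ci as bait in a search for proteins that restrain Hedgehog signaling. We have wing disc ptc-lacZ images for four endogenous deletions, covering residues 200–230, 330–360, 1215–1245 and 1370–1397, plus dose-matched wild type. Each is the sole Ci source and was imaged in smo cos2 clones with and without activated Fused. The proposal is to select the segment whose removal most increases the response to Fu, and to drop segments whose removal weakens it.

No segment will be dropped on these images alone. Three deletions remove a Fu site, namely S218, S1230 or S1382. Without Cos2, Fu stimulates intact Ci but leaves such variants unchanged or inhibits them, even when they are hyperactive with Cos2 present. The proposed ranking could therefore discard the inhibitory segment we want.

We will check all four deletions against every reported Fu site, then add smo clones retaining Cos2, with and without Fu. Activity will be clone intensity divided by same-experiment wild-type border intensity. Fu effects will be calculated by subtracting activity without Fu and tested two-sided. Wild type must rise in the cos2 clones.

Bait selection will favor deletions that exceed wild type with Cos2 present, or that have elevated Fu-independent activity in cos2 clones or kinase-deficient discs. Full-length Ci and anterior Engrailed stains will check abundance and reporter saturation. Apparently unresponsive alleles will be compared at the border with and without Fu kinase activity. Because evidence for the reversal is limited, point mutants will test whether site loss explains any decline.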